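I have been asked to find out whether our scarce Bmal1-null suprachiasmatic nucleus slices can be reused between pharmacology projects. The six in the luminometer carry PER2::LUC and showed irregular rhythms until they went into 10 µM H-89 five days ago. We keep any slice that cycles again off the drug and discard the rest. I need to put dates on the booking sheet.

Most people would change the medium once and discard whatever stays flat, since H-89 is reversible. That works for wild type, but these mutants usually restart only after a second change, so I would be throwing away usable tissue. I will move them into drug-free medium, record for three to seven days, transfer them into fresh medium again, and record for at least another week. Only then will I sort them, looking for repeated peaks resembling their own baselines. The evidence is thin, so I will note which change restarts each slice.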